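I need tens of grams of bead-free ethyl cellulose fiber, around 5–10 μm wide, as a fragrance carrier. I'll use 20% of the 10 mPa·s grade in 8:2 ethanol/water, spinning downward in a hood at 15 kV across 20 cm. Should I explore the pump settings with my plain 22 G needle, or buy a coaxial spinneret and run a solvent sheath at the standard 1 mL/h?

Best answer. Your second option adds hardware to make a slow process tolerable. Sometimes slowness itself creates the fault, and nobody notices because going somewhat faster is worse still.

In your case, slow feeding lets the tip dry and clog. A sheath might relieve that, but you would still wait about a hundred hours for 20 g. Exploring only as far as 10 mL/h, where instability increases, would wrongly persuade you to buy it.

Keep the plain needle and go to 100–150 mL/h, where the solution probably leaves before it can dry. The cone retracts and the jet steadies, producing porous, bead-free fibers near 6 μm, more uniform than at 1 mL/h, at up to about 25 g/h. Check that your pump takes the pressure, step through 30, 60, 100 and 150 mL/h despite any sputtering, and use the fastest repeatably steady setting whose fibers look separate and bead-free by electron microscopy.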